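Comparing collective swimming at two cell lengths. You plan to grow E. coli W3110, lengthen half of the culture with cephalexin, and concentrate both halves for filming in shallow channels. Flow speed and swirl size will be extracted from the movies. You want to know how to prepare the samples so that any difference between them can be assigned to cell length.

Most people first compare treated and untreated wild-type cells, checking only that both swim. However, cephalexin can make wild-type cells clump heavily, and normal swimming does not exclude clumps. The comparison can then confuse length with stickiness.

Start with W3110 Δflu for both lengths. It lacks Antigen 43, the adhesin behind ordinary clumping, and has served well in this assay, although nobody has shown that this protein causes the extra clumping.

Wash both samples alike, match them at your highest volume fraction, and watch them under the microscope for the whole recording period. Count clusters that stay stuck together, ignoring passing swirls. If clumps remain, try removing debris or elongating without the drug, then look again.

Compare lengths at equal volume fraction and channel height. In this mutant, going from about 2 to 4 µm weakens collective motion in channels 30 to 50 µm high and makes no difference at 8 µm. When both samples stay dispersed, accept weaker motion in the long cells as a real result.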